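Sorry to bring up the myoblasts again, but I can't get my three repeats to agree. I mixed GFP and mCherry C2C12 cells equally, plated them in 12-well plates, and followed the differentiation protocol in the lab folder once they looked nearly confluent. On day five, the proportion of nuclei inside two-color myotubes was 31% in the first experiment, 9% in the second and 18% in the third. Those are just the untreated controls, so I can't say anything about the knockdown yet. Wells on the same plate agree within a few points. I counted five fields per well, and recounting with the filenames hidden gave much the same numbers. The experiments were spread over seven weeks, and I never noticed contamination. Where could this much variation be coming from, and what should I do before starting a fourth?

My best bet is cell density at the medium switch, since "nearly confluent" varies and C2C12 fusion is sensitive to it. Your matching wells and blind recount point to differences between runs.

1. To fix density, seed counted cells, about 100,000 per well, and switch at a set time, usually 48 hours later. Photograph the wells then.
2. The stocks may have drifted over seven weeks, especially if they ever became confluent. Thaw matched early vials for each repeat and keep them below 70% confluence.
3. Horse serum or feeding may have varied. Use one lot at 2% and change the medium daily.
4. One color may have outgrown the other, reducing two-color myotubes despite normal fusion. Check the ratio at the switch.

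First, rescore your existing images for nuclei in all myotubes, regardless of color. Steady total fusion points to color imbalance or reporter loss. If it varies too, compare passage numbers, seeding dates and serum lots in your notes.

Then test fresh vials at 50,000, 100,000 and 150,000 cells per well and adopt the best density, replacing the stocks if all fuse poorly. Always run knockdown and control on the same plate and compare within experiments. If you already did, your three repeats may still show a consistent effect.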